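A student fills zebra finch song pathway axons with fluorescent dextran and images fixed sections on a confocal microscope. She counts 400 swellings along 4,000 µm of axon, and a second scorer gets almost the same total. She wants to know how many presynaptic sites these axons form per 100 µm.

**Is the answer ten?**

That is only the swelling density. Both scorers can include non-synaptic swellings and miss synapses between them, and size cutoffs guarantee nothing.

**What should she measure?**

Using electron microscopy of the same axons, she should find p, the fraction of swellings with synapses, and s, the fraction of sites detected optically. The answer is then 10 × p / s.

**Can she borrow those fractions?**

No. Labs' results differ, so she must check her own pathway. Meanwhile, she should report swelling density with a range from stated assumptions about both fractions.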